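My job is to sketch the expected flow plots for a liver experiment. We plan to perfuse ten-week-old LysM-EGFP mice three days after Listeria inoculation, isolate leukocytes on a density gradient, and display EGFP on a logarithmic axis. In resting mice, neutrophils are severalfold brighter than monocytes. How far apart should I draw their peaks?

Copying the resting gap assumes that a distinguishing trait stays distinctive in unfamiliar territory, where other populations may share it. The PCR for Listeria serotypes fails on that assumption: some strains have gained or lost marker genes and give another serotype's bands.

Here, monocytes might brighten or incoming neutrophils be dimmer, and I could mistake one merged peak for one cell type.

In the spleen, established Listeria infection does bring the two EGFP histograms almost together. I'll therefore draw overlapping peaks, marked as provisional for liver. To settle it, I'll run infected and uninfected livers at identical settings, identify both populations with CD11b, Ly6G and Ly6C, and calculate each mouse's ratio of EGFP medians. If it falls toward one, brightness can't name these cells.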